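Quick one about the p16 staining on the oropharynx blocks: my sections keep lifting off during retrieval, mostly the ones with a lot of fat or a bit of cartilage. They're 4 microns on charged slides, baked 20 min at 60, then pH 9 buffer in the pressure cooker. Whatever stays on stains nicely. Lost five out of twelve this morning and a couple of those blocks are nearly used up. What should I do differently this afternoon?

Bake them longer first. Twenty minutes is short for fat and cartilage, which grip poorly, and pH 9 under pressure will lift any section with water still trapped beneath it. This afternoon I'd do the following:

- Drain the slides upright until completely dry, ideally 30 minutes or more by a fan, then bake for one to two hours at 60°C.
- Use a fresh box of charged slides, or extra-adhesive ones such as Superfrost Plus Gold or TOMO if you can borrow some. Float the sections on clean distilled water, since gelatin and other additives interfere with the charged surface.
- Chill the blocks well and use a new blade, because lifting starts at wrinkles and chatter. Staying at 4 microns is fine.
- Keep the pH 9 buffer, but retrieve in a water bath or steamer at 95 to 97°C for 20 to 30 minutes, timed from when the buffer reaches temperature. If you must use the cooker, let the pressure fall naturally, as venting makes the buffer boil violently.
- Cool the slides in the buffer for 20 minutes, then wash by gentle dipping.

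Try this first on one or two of this morning's failures that have tissue to spare, alongside a known positive control. If they stay on but stain more weakly, add ten minutes of retrieval. If they still lift, dry overnight at 37°C before baking, then try citrate at pH 6, which is gentler but may cost some intensity. Should these results be reported clinically, any retrieval change needs verifying first, since weaker staining could move a case across the 70% cutoff.

Hold the two nearly exhausted blocks until the test works, and give their sections the overnight dry regardless. Align them carefully to avoid refacing, and collect spares in the same sitting, one section per slide. A block that feels soft or greasy is probably underprocessed, so check whether that case has another tumor block or an involved node.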